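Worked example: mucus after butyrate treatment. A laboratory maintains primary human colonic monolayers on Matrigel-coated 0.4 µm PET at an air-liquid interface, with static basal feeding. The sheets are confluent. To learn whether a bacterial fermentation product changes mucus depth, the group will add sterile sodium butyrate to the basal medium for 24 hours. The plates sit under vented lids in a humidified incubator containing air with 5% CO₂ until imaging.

The choice of support depends on the conditions the cells will face. Standard inserts become unreliable when the apical gas is anaerobic, and live bacteria can then cause most of the sheet to die or detach. Such experiments call for 8 µm PET with an anchored, dried collagen I film under the Matrigel.

Here the lids are vented, so the apical surface stays aerobic throughout, and the treatment is a sterile compound. The existing inserts are suitable, and the experiment should proceed on them.

Assign inserts from each donor to butyrate or vehicle, matching pH and added sodium. Keep growth factors and vasoactive intestinal peptide identical between groups, since withdrawing growth factors thickens mucus at the expense of viability. After 24 hours, let 1 µm fluorescent beads settle on the mucus and measure their height above the cells by confocal microscopy. Sample both center and edge, because depth varies across an insert. Check viability and coverage as usual, average the readings for each insert, and compare treatments within donors.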